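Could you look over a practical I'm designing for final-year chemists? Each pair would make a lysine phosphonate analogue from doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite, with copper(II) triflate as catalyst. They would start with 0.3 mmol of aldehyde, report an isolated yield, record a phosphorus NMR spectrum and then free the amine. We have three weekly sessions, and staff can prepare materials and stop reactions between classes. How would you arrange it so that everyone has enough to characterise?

Your students' yields will reflect how much aldehyde the Birum-Oleksyszyn condensation converts into isolable phosphonate. With the double-Boc compound, even careful workers will get 5% or less, leaving a few milligrams. Build the practical around 5-azidopentanal, which gives about 60–70%.

Have staff heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours, extract into ether and wash out inorganic azide before any dichloromethane, acid or copper is introduced. They should then oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature. These azides can explode, so insist on small batches and shields, and forbid distillation.

In week one, students start the copper-catalysed condensation in dichloromethane, which runs for 16 hours at room temperature.

In week two, they purify, weigh and record spectra, then start a 72-hour room-temperature reduction with polymer-supported triphenylphosphine in THF, including water to hydrolyse the iminophosphorane.

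In week three, they characterise the amine, filtered free of resin. Rehearse the reduction before term to confirm that the alkyne and phenyl esters remain, then write the handout around the azide.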